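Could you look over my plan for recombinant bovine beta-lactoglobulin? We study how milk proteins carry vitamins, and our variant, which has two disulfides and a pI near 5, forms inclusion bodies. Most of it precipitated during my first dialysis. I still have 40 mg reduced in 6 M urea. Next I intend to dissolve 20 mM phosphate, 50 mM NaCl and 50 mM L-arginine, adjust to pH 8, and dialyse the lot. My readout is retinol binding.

Set the phosphate and salt to pH 8 before adding arginine free base (8.71 g/L), and do not readjust afterwards. Expect about pH 10–10.5. Your planned adjustment would cancel a rise that can help prevent precipitation.

This is not proven for your variant, so hold back most of it. Acidify some of the buffer to pH 8 and dialyse small aliquots against the two versions in separate baths. Work cold and limit the time, as alkali can damage disulfides. Scale up whichever yields more total retinol binding, measured at the same pH.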